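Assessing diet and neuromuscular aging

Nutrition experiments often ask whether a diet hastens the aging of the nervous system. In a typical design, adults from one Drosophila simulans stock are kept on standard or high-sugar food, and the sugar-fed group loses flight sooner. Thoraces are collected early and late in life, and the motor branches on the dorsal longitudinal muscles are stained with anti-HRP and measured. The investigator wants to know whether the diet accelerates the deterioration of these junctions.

Score every HRP-defined bouton for Synapsin and dPak, and make retention of these proteins the primary outcome. Branch length is an unreliable substitute because the membrane stain remains after synapses decay. In flight-impaired D. melanogaster mutants, declining terminals frequently occupy arbors of undiminished or greater length. A harmful diet could likewise appear neutral or beneficial.

Triple-label both diet groups at both ages, and image a constant depth at one site on the same fiber. Outline the boutons before viewing either marker, so that negative boutons are included. For each protein, retention equals 100 × positive boutons / outlined boutons, with positivity defined once from young flies on standard food. Test the diet-by-age interaction. A greater fall on sugar supports impaired maintenance, whichever way length moves. Present length, bouton number and flight performance alongside it, since staining alone cannot demonstrate loss of function.

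The pattern in mutants may not carry over to another species or to dietary stress. A preliminary experiment should confirm that the antibodies label young junctions and establish how each measure changes with age.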